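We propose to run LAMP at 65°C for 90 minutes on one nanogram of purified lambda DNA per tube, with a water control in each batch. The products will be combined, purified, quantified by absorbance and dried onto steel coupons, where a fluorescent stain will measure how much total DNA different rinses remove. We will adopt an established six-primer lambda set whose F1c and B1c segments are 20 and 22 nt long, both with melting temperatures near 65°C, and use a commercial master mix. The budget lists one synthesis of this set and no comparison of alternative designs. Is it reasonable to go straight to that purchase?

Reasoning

One nanogram of lambda is about twenty million genome copies, so I expect an established six-primer set to reach plateau well before 90 minutes. The F1c and B1c lengths and melting temperatures are ordinary for forming loops at 65°C, and purified template in a commercial mix leaves little room for inhibition.

Could this set still give unusable material? The likeliest route is primer-derived amplification during the long incubation, which could turn the water control positive and add nonspecific products. That would undermine a diagnostic assay. Here, though, abundant template gives the intended reaction a large head start, and any side products are still DNA that absorbs, dries onto steel and takes up stain. Nothing in the readout depends on sequence, so a more specific design would buy very little.

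I also wonder about the physical form of the product. LAMP makes looped concatemers of mixed length, which may rinse differently from genomic DNA, but any alternative set would do the same. Pooling gives every coupon the same mixture, keeping the comparison between rinses fair. Leftover nucleotides and magnesium pyrophosphate could distort absorbance or adhesion, but the planned purification should largely remove them. A modest yield would just mean running more tubes.

I am confident that comparing designs would not change the decision. Go straight to the single synthesis as budgeted.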